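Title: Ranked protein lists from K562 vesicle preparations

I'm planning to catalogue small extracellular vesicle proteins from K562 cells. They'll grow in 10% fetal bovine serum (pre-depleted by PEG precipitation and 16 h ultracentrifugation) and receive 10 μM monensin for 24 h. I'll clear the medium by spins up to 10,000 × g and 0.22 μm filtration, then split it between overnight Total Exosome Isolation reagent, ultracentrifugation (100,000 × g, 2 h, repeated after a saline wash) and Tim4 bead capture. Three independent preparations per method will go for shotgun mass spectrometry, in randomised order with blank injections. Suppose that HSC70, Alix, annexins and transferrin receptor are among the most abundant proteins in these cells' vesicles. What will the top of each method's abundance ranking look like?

Let's imagine that our replicates agree and our blanks are clean, yet the rankings are wrong. Blank injections reveal instrument carryover, but cannot see what came from the medium. Depleting serum removes particles and some precipitable protein while leaving much of the soluble protein behind. We still have roughly milligrams of bovine protein per millilitre, against perhaps a microgram of vesicle protein, even with monensin. Carrying over just 0.1% could therefore rival our entire sample.

Polymer precipitation can easily exceed that, because it brings down soluble proteins and has no real wash. Washed ultracentrifugation removes much more, although aggregates and large complexes pellet again. Tim4 selects for phosphatidylserine and allows thorough washing and gentle release by chelation, so it should carry over the least.

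We could also hide the problem by searching only human sequences. Bovine peptides would then go unassigned or be credited to human homologues, making the lists look cleaner than they are.

So we should expect different rankings. The precipitation list will probably be headed by bovine proteins such as albumin, alpha-2-macroglobulin, fetuin and apolipoproteins, with vesicle markers well below them. Ultracentrifugation should give a mixture, with serum proteins still prominent near the top. Tim4 is the likeliest to put HSC70, Alix, annexins and transferrin receptor at or near the top. We should search human and bovine sequences together, flag shared peptides, and process unconditioned medium through all three methods. For the catalogue, we should lean on Tim4, remembering that it selects phosphatidylserine-bearing vesicles.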